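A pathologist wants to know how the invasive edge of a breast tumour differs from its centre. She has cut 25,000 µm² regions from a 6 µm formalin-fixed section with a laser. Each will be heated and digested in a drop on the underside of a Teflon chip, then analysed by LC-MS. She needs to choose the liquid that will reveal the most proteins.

A recipe copied from tube work would include dodecyl maltoside (DDM) and probably undercount her proteins. To see why, note that a peptide is identified only when enough signal survives. At detergent concentration d, write:

Signal(d) = starting amount × [1 − A(d)] × Y(d).

Here A is the fraction adsorbed and Y is the yield of everything else. Detergent helps only if:

[1 − A(d)] / [1 − A(0)] > Y(0) / Y(d).

In tubes, A(0) is large, so this is easily satisfied. On a small Teflon contact patch, A(0) is probably near zero, making the left side about one. Almost any fall in yield then puts the optimum at d = 0. DDM lowers the surface tension holding the drop, though that is unlikely to be its only cost.

She should therefore start with 13 µL of 25 mM TEAB and no DDM. The volume tolerates evaporation, while the buffer strength is empirical.

Evidence across laboratories is mixed, so she should compare identifications at 0%, 0.02% and 0.2% DDM, with at least five matched regions each and separate searches.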